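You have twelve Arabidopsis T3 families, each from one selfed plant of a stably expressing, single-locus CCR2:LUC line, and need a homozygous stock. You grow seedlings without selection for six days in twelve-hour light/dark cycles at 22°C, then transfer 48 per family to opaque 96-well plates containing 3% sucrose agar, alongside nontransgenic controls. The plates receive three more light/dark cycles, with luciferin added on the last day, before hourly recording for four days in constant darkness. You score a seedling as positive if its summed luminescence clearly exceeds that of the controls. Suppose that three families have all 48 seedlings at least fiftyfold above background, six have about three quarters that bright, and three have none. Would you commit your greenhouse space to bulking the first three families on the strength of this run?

A hemizygous parent passes the transgene to three quarters of its selfed offspring, so its chance of giving 48 positives in a row is 0.75 to the power of 48, or about one in a million. Even across twelve families, sampling luck is a negligible worry. What matters is whether each bright well really holds a carrier.

Could a seedling without the transgene look bright because of its neighbors? The plates are opaque, and slight leakage should leave it far dimmer than a true carrier. The segregating families also give me a direct test, since about a quarter of their seedlings fail to light up despite having bright siblings in the same run. Glow from the medium or delayed light from chlorophyll would appear in the nontransgenic controls too, so neither explains a fiftyfold excess.

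CCR2 expression oscillates, and both sucrose and darkness can affect its rhythm. However, I am summing four days of light to score presence or absence, so a shifted phase or damped rhythm hardly matters. Silencing, poor growth or missed luciferin would darken a carrier. That could make me discard a good family, but it could not make a segregating one uniformly bright.

I also have not removed the noncarriers before counting, as I would have by growing the seedlings on selection. Multiple unlinked insertions could raise the positive fraction, but this is a single-locus line, and the mixed families show the expected three quarters. The overall split of three, six and three fits Mendelian segregation as well, although so exact a match among twelve families is partly luck.

I am very confident that the three uniformly bright families came from homozygous parents. With expression already known to be stable, another generation of testing would cost weeks and be very unlikely to change my choice. I would give them the greenhouse space and start bulking.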